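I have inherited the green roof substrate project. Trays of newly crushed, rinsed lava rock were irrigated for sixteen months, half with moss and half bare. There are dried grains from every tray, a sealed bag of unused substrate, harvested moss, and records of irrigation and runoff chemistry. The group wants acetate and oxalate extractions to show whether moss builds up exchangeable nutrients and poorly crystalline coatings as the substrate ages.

My first instinct, like anyone's, is to treat the sealed bag as zero and subtract it. But would its contribution have survived sixteen months of watering? Probably not. Broken faces and attached fines are likely to dissolve in both reagents, and irrigation wears that reactivity down. Rinsing is no guarantee, especially with basaltic rock. The bag could out-yield every tray, and I would calculate negative coatings even if coatings had grown. Raw tray yields won't do either, since some of each comes from the lava itself.

I'll still run bag and tray samples through exactly the same extractions. For moles per tray, I'll take extract molarity less reagent blank, multiply by extract litres, then multiply by tray dry mass over subsample dry mass. My table will show starting and ending acetate-extractable and oxalate-extractable amounts, with any difference headed "net change in extractability".

The bare trays are what let me answer the moss question. They have been leached just as long, so I'll report moss mean minus bare mean, with uncertainty from the replicates. That tells me how moss shifts the pools, though it cannot give the absolute amount of coating.

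Release gets its own table: summed runoff export, less irrigation inputs, plus moss uptake. That is a floor. I mustn't fold in a negative extraction difference and wipe out elements we actually collected.

I should also plot runoff conductivity. An early spike that settles would fit my crushing explanation, which is only an inference. Next time I could sample grains after it settles, though that baseline is unproven and would overlook the earliest precipitates.

Before writing "coatings", I need to inspect surfaces and check whether the extract element ratios simply resemble the lava's glass and minerals. Saturation indices won't settle it. If nothing convincing appears, I'll call formation unresolved and give the final pools as ceilings on reagent-recoverable secondary material.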